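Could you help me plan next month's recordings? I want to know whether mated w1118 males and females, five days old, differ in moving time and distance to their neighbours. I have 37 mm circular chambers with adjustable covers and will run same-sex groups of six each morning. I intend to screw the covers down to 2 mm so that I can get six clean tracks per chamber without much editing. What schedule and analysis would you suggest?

Set the covers to 3 mm before scheduling anything. Going down to 2 mm increases central moving time and makes paths less straight. In proportion to ordinary variation, it moves female locomotion roughly 50% further than male locomotion, so you could alter the difference you hope to measure. Social behaviour changes about equally in the two sexes overall, though single measures can differ.

Record both sexes each morning, alternating their order, with one genotype and treatment per chamber. Calibrate the scale and define the edge as the band within 3 mm of the wall. Calculate moving time and spacing for that band and for the centre separately, as changes in males can disappear when the two are merged.

You do not need six perfect tracks for this question. Take the mean over the flies for each measure and let each video contribute one observation. Most of the harm from uncorrected swaps then drops out, at the price of individual results. Review some close encounters if you score particular partners, and compare the sexes using the video means.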